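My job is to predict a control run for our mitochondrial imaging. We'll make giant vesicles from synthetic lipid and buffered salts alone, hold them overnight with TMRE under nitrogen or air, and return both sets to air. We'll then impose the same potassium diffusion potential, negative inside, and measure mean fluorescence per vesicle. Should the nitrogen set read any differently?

This compares average brightness after two different histories, which goes wrong if one history leaves behind something new for the label to stain. The extra light then gets booked as voltage.

I know that happens in oxygen-starved worm muscle. TMRE stains mitochondrial protein aggregates there, and the puncta can disguise depolarization unless they're excluded and counted separately. But although the binding target is unknown, that problem requires protein aggregates, and these vesicles contain no protein from which to make them.

Nor does their voltage depend on respiration, since we set it with the salt gradient. I therefore expect the two sets to match. I'll let the dye equilibrate, image at identical settings, subtract background, and compare ordinary whole-vesicle means, with no spot removal.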